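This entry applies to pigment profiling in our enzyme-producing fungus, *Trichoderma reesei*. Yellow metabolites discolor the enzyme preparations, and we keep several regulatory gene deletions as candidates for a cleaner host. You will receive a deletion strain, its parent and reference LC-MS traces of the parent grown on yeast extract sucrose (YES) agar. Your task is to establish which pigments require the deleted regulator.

1. Pilot both strains on Czapek yeast autolysate (CYA) agar alongside YES, because productive media can conceal a regulatory defect. *Aspergillus niger* needs LaeA for asperrubrol, atromentin and JBIR86 on CYA but not on YES, making CYA its better single medium.
2. Compare pigment peak areas between strains on each agar, because *Trichoderma* may respond differently.
3. Keep a medium where the parent makes pigment and needs the regulator for it, since yield alone cannot reveal dependence.
4. Try leaner conditions before calling any pigment independent, because each verdict covers only one medium.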